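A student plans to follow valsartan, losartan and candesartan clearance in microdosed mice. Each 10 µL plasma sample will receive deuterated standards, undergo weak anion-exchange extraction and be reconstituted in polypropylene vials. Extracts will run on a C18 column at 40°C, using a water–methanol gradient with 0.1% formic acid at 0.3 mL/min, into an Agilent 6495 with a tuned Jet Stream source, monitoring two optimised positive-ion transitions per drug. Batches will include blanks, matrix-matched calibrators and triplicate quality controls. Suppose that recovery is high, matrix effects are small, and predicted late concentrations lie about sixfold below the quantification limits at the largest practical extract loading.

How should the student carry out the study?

Late samples define the terminal slope and the extrapolated area under the curve, so losing them risks biasing clearance. The method needs at least a sixfold gain in usable sensitivity, and preferably nearer tenfold. High recovery and small matrix effects leave little to gain from better cleanup or different vials, while deuterated standards correct variation without adding signal.

Loading is already at its limit, and the source and transitions are optimised. Summing two transitions would give roughly a 1.4-fold improvement at best. Larger blood samples would not overcome the loading limit, and a higher dose would undermine the microdose design. Microflow chromatography could help, but needs different hardware and tolerates less injected volume.

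The main untested variable is ionisation chemistry. Formic acid is a conventional additive, but small matrix effects show only that plasma extract behaves like clean solvent, not that ionisation is efficient. Submillimolar ammonium fluoride can raise electrospray response severalfold for some compounds, including in positive mode with methanol and a heated source. One plausible contribution is less signal being diverted into sodium adducts, which matters for molecules such as valsartan. The gain is compound-dependent and cannot be assumed for all three drugs. The higher pH will also ionise their tetrazole and carboxyl groups more fully, so retention may shorten. Fluoride calls for plastic reservoirs and acid-free lines and waste, because acidification forms hydrogen fluoride.

As written, the study is very likely to lose its late time points. The student should replace formic acid with roughly 0.2–0.5 mM ammonium fluoride, keeping the extraction and positive-ion detection. Then, before dosing any mice, the student should revalidate retention, accuracy and precision in plasma spiked at the predicted late concentrations, proceeding only for drugs that pass. Some improvement is reasonably likely, but whether it reaches sixfold for every drug remains uncertain.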